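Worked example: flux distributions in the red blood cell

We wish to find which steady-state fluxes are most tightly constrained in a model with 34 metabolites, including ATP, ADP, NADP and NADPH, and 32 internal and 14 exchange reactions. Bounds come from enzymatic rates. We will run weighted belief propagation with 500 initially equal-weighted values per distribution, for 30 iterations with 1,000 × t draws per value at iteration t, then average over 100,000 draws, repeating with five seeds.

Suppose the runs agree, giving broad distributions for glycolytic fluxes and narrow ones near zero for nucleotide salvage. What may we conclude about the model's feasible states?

The obvious reading is that feasible states differ widely in glycolytic flux, while nearly all carry very little flux through nucleotide salvage.

What could undo this is the approximation behind belief propagation, which treats the reactions around a metabolite as independent once that metabolite is removed. Our network violates this: reactions sharing ATP often also share ADP, and the same applies to NADP and NADPH. These short loops count some information twice, and agreement among five seeds cannot reveal a bias common to all of them.

To overturn our reading, however, the loops would have to create the contrast itself. Double counting usually makes distributions too narrow, so it is an unlikely source of the broad glycolytic ones. It could sharpen the salvage distributions, but those fluxes have an independent reason to be small. Red cell salvage operates at rates roughly a hundredfold below glycolysis, and bounds taken from enzymatic rates, passed along the pathway by mass balance, impose low ceilings whether or not there are loops. We should treat exact widths and tails as approximate, but such errors are unlikely to close a gap of this size.

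The obvious reading therefore holds. In absolute terms, salvage fluxes are the more tightly constrained, staying near zero across most of the model's feasible space, while glycolysis can take a wide range of steady-state values.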